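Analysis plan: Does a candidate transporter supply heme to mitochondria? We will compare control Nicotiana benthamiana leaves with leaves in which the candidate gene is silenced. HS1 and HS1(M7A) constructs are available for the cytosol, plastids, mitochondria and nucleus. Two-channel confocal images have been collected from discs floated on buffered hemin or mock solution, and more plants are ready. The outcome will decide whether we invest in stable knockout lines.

A hasty analysis would read an unchanged mitochondrial ratio as failed import. Without surfactant, bath-applied hemin may not shift even the cytosolic sensor, probably because uptake is poor. Evidence is limited and differs among labs, so we will check delivery first.

1. We will calculate summed EGFP divided by summed mKATE2 per region, normalized to the mock for the same sensor, compartment, silencing group and leaf age.
2. Beside hemin, we will raise heme with 0, 0.5, 1 and 2 mM 5-aminolevulinic acid (ALA) in 20 mM Tris, pH 7.4, for 24 hours in darkness.
3. We will lower heme with 0, 125, 250 and 500 µM gabaculine for 24 hours.
4. A sensor passes if, in control plants, ALA decreases its ratio, gabaculine increases it and its baseline is independent of expression. This applies to cytosol, plastids and mitochondria. Nuclei respond too weakly to use.

A response to ALA but not hemin will suggest failed delivery. Hemin images will inform the knockout decision only if the cytosol responds relative to matched vehicle.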